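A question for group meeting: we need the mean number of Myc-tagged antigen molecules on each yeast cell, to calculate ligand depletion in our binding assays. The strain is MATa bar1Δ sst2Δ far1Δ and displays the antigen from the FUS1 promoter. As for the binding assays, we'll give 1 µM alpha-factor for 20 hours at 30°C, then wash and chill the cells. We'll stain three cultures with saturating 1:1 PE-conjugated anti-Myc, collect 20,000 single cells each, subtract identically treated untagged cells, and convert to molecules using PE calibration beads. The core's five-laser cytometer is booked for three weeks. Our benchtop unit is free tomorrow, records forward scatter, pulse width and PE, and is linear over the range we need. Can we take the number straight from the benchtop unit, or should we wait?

Bead calibration works best when each event is one compact particle whose PE is measured just as it is on the beads, so let's ask whether our cells still fit that description after 20 hours in pheromone. A bar1Δ sst2Δ strain is extremely sensitive, and prolonged arrest would give us large, misshapen cells that are awkward to gate. But we also have far1Δ, which removes the arrest while preserving FUS1 induction. We therefore expect a dividing population, perhaps with some altered shapes, and forward scatter with pulse width lets us exclude obvious clumps.

Would we miss having a viability channel? Dead cells can bind antibody nonspecifically, and pheromone can change autofluorescence, but our untagged cells get the same treatment, so subtraction should cover both. Any accessible antigen on dead cells would also be present in the binding assay, where it could consume ligand. With only one fluorophore, we have no spectral overlap for extra lasers to help with.

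Next we consider the conversion. The beads and antibody carry the same fluorophore, the conjugate is 1:1, staining is saturating, and the detector is linear. One antibody can bridge two tags, so we strictly measure antibodies bound and risk undercounting antigen by up to twofold from that cause. The core's instrument would share that limitation exactly. It would not usefully improve precision either, because with 20,000 cells per culture, differences among cultures should outweigh counting noise.

We can be confident that waiting would gain us little. Let's run tomorrow and take the background-subtracted arithmetic mean from the benchtop unit, allowing for that possible factor of two when we set our ligand excess.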